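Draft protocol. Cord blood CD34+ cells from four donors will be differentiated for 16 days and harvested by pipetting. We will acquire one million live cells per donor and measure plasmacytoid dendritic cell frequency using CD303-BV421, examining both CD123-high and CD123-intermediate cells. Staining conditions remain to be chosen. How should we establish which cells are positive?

Comments. Rare populations invite concern about counting noise, but a million cells is ample. The open question is what the signal gets compared with. Controls that omit an agent altogether let its generic effects pass as specific. Flies overexpressing a protein in clock cells can shift their daily activity relative to parents making no extra protein, yet unrelated proteins can do the same, possibly through the burden of production.

A fluorescence-minus-one control shares those parents' weakness, since absent antibody cannot bind nonspecifically. Intermediate cells here can stain without expressing CD303, probably through the Fc receptor CD64, and would inflate your count.

Conventional Fc blocking can miss this. Human IgG with a commercial blocker nearly eliminates it, leaving CD123-high staining intact.

1. Compare no block, your usual block, titrated human IgG, TruStain FcX, and IgG plus FcX.
2. Start with 2.5 µL per blocker in 50 µL, incubate for 15 minutes at room temperature, and stain without washing.
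3. Count CD123-high cells retaining CD303. If intermediate staining persists, check sorted cells for its transcript, CLEC4C.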